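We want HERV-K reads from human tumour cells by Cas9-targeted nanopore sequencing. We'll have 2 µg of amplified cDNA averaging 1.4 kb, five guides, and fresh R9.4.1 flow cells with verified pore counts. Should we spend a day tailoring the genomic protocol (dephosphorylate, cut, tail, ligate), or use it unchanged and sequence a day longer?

Worn flow cells are the usual fear, but your pore counts dispose of that. I'm more concerned that a slightly altered molecule is being treated as unresponsive, since high concentrations bring out whatever reactivity survives. A plant receptor re-engineered for a new chemical still answers to high doses of its old hormone, probably through lingering affinity.

Likewise, dephosphorylation doesn't make cDNA inert. Its abundant 3′ hydroxyls apparently still ligate to adapters, leaving over half the available pores in the adapter state. A longer run would prolong that waste.

Spend the day on preparation. Start with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ at 37 °C for two hours, which nearly removes the problem. Inactivate and purify, then dephosphorylate and cut. Finally, strip off bound Cas9 with thermolabile protease for roughly four times the data, inactivating the protease before you tail and ligate.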